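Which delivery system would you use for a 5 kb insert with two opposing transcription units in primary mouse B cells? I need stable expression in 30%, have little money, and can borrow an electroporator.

I'd use an ecotropic, self-inactivating gammaretroviral vector. It is cheap and infects activated mouse B cells well, whereas plasmid electroporation kills many of them. Your 5 kb fits, though reaching 30% will depend on titer.

The main obstacle is that the reverse unit's transcript pairs with the viral genome in producer cells, triggering double-stranded RNA defenses. Stop it early with a genome-sense intron carrying an antisense polyadenylation signal, 10 to 30 nucleotides after the reverse transcription start. This splices out before packaging, restoring expression in B cells. Prefer a backbone without competing splice sites around the packaging signal. Give the reverse unit its own polyadenylation signal too, avoiding bidirectional ones such as unmodified SV40 in either position, which would truncate the genome.

For a 10 cm dish of 293T cells, start with 10 µg transfer vector and 5 µg pCL-Eco using PEI. Try adding 2 to 5 µg Nodamura virus B2 plasmid to suppress those defenses only if you skip the intron, since combining them can lower titer. Collect at 48 and 72 hours and use it fresh.

The B cells must be dividing, so activate them for 24 to 36 hours with LPS (10 to 20 µg/mL) or anti-CD40, plus IL-4 (10 ng/mL). Spin with virus and 4 to 8 µg/mL polybrene at 1,000 g for 90 minutes at 32°C, replace the medium, and repeat the next day. Read expression three days later, with a small GFP vector as your control.

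If you fall short, concentrate the virus or enrich the positives. Borrow the electroporator for piggyBac or Sleeping Beauty with transposase mRNA only if the insert won't package, and expect to sort.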